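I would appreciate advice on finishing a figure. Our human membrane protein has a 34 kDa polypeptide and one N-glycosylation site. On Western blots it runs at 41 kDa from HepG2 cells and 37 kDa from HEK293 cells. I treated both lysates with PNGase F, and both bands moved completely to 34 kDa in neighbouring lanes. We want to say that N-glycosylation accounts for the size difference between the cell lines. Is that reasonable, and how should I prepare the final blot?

Yes, the ordinary reading is right. Digested bands need extra care when one of them may retain a sugar stub. Endo H, for example, leaves a GlcNAc that can visibly slow a membrane protein of this size relative to its PNGase F product. Both of your samples received PNGase F, however, and both shifted completely. That enzyme releases the entire glycan when it cuts, so neither product has a stub, and both have the same asparagine-to-aspartate change. You can go ahead with a standard comparison.

1. Prepare fresh lysates from both lines with protease inhibitors, and denature them identically. If the protein aggregates on boiling, try 1% SDS at room temperature.
2. Dilute into reaction buffer and add excess nonionic detergent, because SDS inhibits PNGase F.
3. Split each lysate in two. Give one half enzyme and the other half buffer, and incubate them together under the conditions that already gave complete digestion. The mock reactions will show whether incubation alone changes the bands.
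4. Run all four samples on one gel with a size marker, keeping the two digests next to each other. Adjust loading for sharp bands, and use an unsaturated exposure.
5. Confirm that the mock samples retain their difference and that the digests converge, with no upper band remaining.
6. Repeat with independent cultures, and report the sizes as apparent molecular masses.

Your legend can state that PNGase F abolishes the mobility difference, indicating that it arises from N-glycosylation. Avoid converting the 4 kDa gap into a number of sugar residues, since glycans affect migration through more than their mass. If you later want to know which sugars differ between the lines, use mass spectrometry. The four lanes are sufficient for the claim you are making now.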